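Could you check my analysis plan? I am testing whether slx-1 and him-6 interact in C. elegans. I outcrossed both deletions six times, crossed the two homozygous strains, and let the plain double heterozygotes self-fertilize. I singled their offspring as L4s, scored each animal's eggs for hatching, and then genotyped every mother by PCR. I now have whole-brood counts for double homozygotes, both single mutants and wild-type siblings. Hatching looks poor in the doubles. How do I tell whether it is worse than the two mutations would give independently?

Compare the hatching fraction of the double with the product of the two single-mutant fractions. For each mother, divide hatched eggs by eggs laid, and then average within each genotype. If wild-type hatching is noticeably below 100%, first divide each average by the wild-type value. Single-mutant viabilities of 0.8 and 0.4, for example, would predict 0.32 for the double.

Treat the mother as the replicate, since eggs in a brood are not independent. Resample mothers within each genotype to obtain a confidence interval for observed minus predicted viability. An interval wholly below zero supports a synthetic reduction.

This genotype needs extra care when the mothers come from a balanced stock. Homozygotes taken from him-6/nT1 parents can appear completely inviable even though they have lost the balancer, and that calls for rebuilding the strain another way. Your animals came from plain heterozygotes and were identified by PCR, so there is no parental balancer to influence them. Go ahead with the counts you have, and describe the cross in your methods.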